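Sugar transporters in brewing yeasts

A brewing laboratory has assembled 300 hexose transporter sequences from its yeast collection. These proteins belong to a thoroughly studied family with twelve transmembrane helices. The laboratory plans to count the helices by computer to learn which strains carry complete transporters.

A familiar fold, a high benchmark score and the use of profiles say little about a predictor's accuracy within one family. Similar sequences invite the same mistake repeatedly, sometimes spoiling half the counts. Run several different algorithms on well-characterized transporters from each large subfamily, and score how often each returns twelve. Base the final counts on curated annotation or an accuracy-weighted consensus constrained by experimental topology, and inspect the exceptions. The evidence is limited to G protein-coupled receptors and differs among laboratories, so verify performance in your own pipeline.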